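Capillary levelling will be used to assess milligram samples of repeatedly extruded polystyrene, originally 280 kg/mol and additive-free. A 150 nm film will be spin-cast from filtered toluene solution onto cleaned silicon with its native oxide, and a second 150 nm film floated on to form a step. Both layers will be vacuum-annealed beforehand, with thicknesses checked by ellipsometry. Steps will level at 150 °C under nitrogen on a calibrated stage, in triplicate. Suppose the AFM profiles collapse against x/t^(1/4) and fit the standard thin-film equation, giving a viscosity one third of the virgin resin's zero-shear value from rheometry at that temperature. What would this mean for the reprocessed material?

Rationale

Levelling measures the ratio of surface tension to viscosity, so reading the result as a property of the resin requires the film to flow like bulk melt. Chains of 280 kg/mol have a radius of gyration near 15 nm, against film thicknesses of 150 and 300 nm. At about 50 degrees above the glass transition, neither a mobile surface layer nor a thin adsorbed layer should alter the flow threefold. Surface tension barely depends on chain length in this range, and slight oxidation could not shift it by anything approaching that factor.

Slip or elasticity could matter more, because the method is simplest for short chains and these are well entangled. Elasticity should fade once the chains have relaxed, and the collapse against the quarter power of time indicates that the profiles were taken in the viscous regime. Slip needs a different argument, since a slipping film can show the same collapse and fit acceptably with too low a viscosity. What matters is the surface underneath. Had the steps been made on a fluoropolymer or a similar non-adsorbing coating, a slip length comparable to the film thickness could have produced the entire difference. Here the substrate is clean silicon with its native oxide, to which polystyrene chains attach, so the no-slip condition is appropriate and no separate calibration is needed.

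Preparation offers no likely alternative either, as the resin has no additives, both layers are annealed and measured, and levelling takes place under nitrogen at a calibrated temperature.

The reprocessed material can therefore be taken to have about one third of its original melt viscosity, most plausibly through chain scission. The usual 3.4-power dependence puts its weight-average mass at roughly 200 kg/mol, an approximate figure because the distribution may also have changed shape.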